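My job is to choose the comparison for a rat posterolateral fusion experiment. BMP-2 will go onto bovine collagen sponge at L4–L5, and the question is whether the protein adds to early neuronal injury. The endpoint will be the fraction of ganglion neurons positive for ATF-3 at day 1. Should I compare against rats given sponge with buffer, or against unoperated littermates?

The first control is an intervention itself, and one that moves the readout can leave little room to see anything more. I remember that in HIV assays, a reactivating drug alone sometimes lowers viral RNA, possibly obscuring an antibody's benefit.

Buffer-soaked sponge certainly acts: it recruits macrophages to ganglia and nerves it probably doesn't touch, and raised ATF-3 tempts people to blame surgery for them.

But it would have to move my endpoint. Those macrophages become prominent around day 7, whereas day-1 ATF-3 rises similarly with or without sponge. Unoperated rats would merely confuse BMP-2 with the operation. I'll use the usual buffer-sponge controls, keep the exposure identical, and report the difference as BMP-2's added effect on ATF-3.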